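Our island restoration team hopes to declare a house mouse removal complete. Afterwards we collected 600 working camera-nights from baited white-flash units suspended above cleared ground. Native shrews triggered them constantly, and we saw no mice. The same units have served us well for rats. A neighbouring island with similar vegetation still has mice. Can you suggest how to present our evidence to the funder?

Take your setup to the neighbouring island before declaring anything. Your blank result can be judged only against how often it detects mice where mice exist. Shrew traffic and past success with rats cannot supply that figure. Such cameras can be busy with other mammals yet register Julia Creek dunnarts about ten times less often than box traps. Reports from other labs are mixed, and cameras win for many species, so test this for mice.

Alternate cameras and box traps on the same grids, leaving cameras unbaited during trapping. For each method, p is independent mouse detections divided by working nights, with ten-minute gaps defining camera events.

Give the funder P = 1 − (1 − p)^600, along with the values from the count's Poisson limits. This is your chance of detecting a population like the neighbouring one. A few scattered survivors would be much harder to find, so treat it as optimistic.

If P is low, report the outcome as unconfirmed. Resurvey with the better method for at least ln(0.01)/ln(1 − p) trap-nights, the nominal effort for 99%, and extend that across habitats and repeat visits.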